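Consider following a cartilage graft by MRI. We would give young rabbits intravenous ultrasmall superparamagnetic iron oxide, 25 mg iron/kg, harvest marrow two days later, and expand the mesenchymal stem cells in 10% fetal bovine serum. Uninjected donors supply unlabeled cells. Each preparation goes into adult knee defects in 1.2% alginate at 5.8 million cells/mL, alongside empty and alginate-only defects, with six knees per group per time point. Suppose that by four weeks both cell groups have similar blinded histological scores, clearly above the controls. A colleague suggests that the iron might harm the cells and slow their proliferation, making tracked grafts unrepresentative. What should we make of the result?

Your colleague's mechanism is real, since heavy iron loading can cause oxidative stress, slow division and impair cartilage formation. It is mainly a concern when cells are loaded directly with high concentrations in culture, though. Yours would take up coated particles in the donor, where the liver, spleen and marrow macrophages clear much of the dose, and then dilute their share with each division during expansion. I would expect the iron per implanted cell to be modest.

The design also limits how much slower growth could matter. You implant both preparations at the same density, so a small lag in culture would delay the harvest without reducing the cell dose. To make the tracked grafts unrepresentative, the iron would have to impair what the cells do in the defect. In that case the labeled group should slip towards the alginate-only scores, whereas it matches the unlabeled group and clearly beats the controls. Six knees per group could hide a small difference, but a loss of most of the benefit is unlikely.

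The same dilution raises a separate question, which is whether enough iron remains to see. That doesn't undermine the histology, but iron staining and a scan of the cells in alginate before implantation would confirm that you have tested a usable level of label.

I would take the result as good evidence that this labeling method does not materially impair repair at four weeks, and that the labeled grafts are reasonable stand-ins for unlabeled ones over that period. It doesn't establish identical proliferation or long-term durability. Recording doubling times during expansion would address the proliferation point, but you have no reason here to change the plan.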